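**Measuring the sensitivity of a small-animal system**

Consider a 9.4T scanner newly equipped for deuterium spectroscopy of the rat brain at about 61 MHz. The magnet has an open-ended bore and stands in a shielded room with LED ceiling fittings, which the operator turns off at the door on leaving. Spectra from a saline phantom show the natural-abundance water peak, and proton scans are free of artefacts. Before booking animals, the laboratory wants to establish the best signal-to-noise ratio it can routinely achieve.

Cut power to the room lighting at its circuit breaker, and use the noise in that state as your reference. The control by the door may extinguish the LEDs while leaving their supplies running. Any resulting interference appears in both lit and dark recordings, so comparing just those two can falsely clear the lighting. Proton scans, near 400 MHz, cannot settle the matter either.

Ask facilities staff to locate the breaker, possibly in the technical room, and confirm that you may switch it without losing ventilation, oxygen monitoring, communication or emergency lighting. With the phantom loaded, the RF door shut and no transmission, cycle several times through lit, switched off and isolated. Hold gain and bandwidth constant, and examine each noise spectrum.

For each state, calculate R as its noise standard deviation divided by the isolated value. Matching the isolated SNR takes R² times the averaging, so an R of 1.1 would mean about a fifth more scan time.

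Experience with this precaution comes from a single 7T installation, and your room may differ. Use the breaker for every session unless the door control proves just as quiet.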